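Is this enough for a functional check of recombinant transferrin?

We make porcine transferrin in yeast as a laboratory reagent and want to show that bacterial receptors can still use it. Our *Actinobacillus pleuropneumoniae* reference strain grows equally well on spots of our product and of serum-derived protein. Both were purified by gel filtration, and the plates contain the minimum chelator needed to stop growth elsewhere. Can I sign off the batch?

Best answer: Hold it for now. A protein that the receptor cannot use might still feed cells by releasing iron, despite gel filtration and a spotless background.

Titrate the chelator with both preparations, plating the reference strain beside a matched receptor-null mutant. Compare the preparations only at concentrations where the mutant grows on neither and the reference grows strongly on serum protein. Use more than one qualifying concentration, because harsh chelation can expose limitations unrelated to receptor recognition. Determine these levels yourself, as they may vary with organism, medium and protein dose.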